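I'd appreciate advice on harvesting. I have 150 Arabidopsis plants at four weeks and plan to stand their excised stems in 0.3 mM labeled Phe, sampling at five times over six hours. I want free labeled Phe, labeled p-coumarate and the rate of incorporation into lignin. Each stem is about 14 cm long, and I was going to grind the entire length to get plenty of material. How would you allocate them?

Harvest the basal 2 cm separately and make it your main sample. Free labeled Phe and p-coumarate are likely to be some twenty to thirty times scarcer higher up, even with evenly distributed native pools, apparently because the lignifying base takes the supply first. Grinding all 14 cm would blend one well-labeled piece with six poorly labeled ones.

Pool ten rinsed bases per replicate, with three replicates at each time. Before committing those plants, section a few spare stems every 2 cm to confirm the profile, which is poorly established at early times. For upper pieces, center standards near 5% of the basal concentration. An estimate from uptake minus normal consumption would put them much too high.

At each harvest, record pool sizes and enrichment, calculated as labeled/(labeled + unlabeled). Fit labeled lignin against time, and multiply the slope by your own ratio of total lignin to released monomers. Feeding itself appears to increase lignin synthesis, so compare doses in a further batch before describing that rate as native.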